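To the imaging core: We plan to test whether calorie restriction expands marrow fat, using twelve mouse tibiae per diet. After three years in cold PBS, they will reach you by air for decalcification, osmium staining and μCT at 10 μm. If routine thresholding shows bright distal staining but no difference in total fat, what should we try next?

Reply: You would be inferring what an old container once held from what it holds now. Anything that escapes is counted as never having been there.

Tibiae stored for years and flown can split through the proximal cortex and shed marrow, although neither storage nor flight is a proven cause. Proximal and total fat then read low, enough to hide a real diet effect. Distal fat is spared, so bright staining there offers no assurance.

We would go back to the cross-sections, blind to diet, with contrast set for the faint cortex. Working without interpolated contours, we would mark each bone intact or ruptured, looking for a split wall with missing marrow. Next we would compare the two classes by region, within each sex and diet, and recalculate proximal and total fat from intact bones alone.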